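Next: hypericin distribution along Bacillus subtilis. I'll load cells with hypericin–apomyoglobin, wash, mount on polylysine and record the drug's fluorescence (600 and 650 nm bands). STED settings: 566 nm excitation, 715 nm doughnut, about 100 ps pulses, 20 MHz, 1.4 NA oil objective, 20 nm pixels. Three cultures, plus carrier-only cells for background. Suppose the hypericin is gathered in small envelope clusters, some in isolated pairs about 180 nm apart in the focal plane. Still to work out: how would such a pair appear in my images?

At 600 to 650 nm, a 1.4 NA objective gives a confocal spot roughly 230 to 250 nm wide, so clusters 180 nm apart would merge into one elongated patch. Separating them requires narrowing the spot to roughly 150 nm or less.

The first question is whether the doughnut does something besides deplete. Excited hypericin could absorb 715 nm light, and if this overwhelmed stimulated emission while leaving fluorescence intact, there would be little sharpening. However, 715 nm lies in the red emission tail, well beyond the last strong ground-state absorption near 590 to 600 nm. Pulses of 100 ps are much shorter than the fluorescence lifetime of several nanoseconds and are far less effective at two-photon excitation than femtosecond pulses. Some excited-state absorption may cost photons, but it is unlikely to prevent the modest, less than twofold improvement needed.

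The label is also a photosensitiser. At 20 MHz, its triplets can persist between pulses, producing singlet oxygen and bleaching. This could degrade repeated scans, but a first scan would have to lose most of its signal to hide a pair. Fresh fields and dim handling should suffice.

The remaining steps are less consequential. Apomyoglobin keeps hypericin monomeric and, lacking haem, contributes essentially no red absorption or emission. Washing removes free complex and some loosely bound dye, lowering both background and brightness. Polylysine can perturb membrane potential, but the clusters are taken as given here, and immobilisation helps preserve their spacing. Oil-to-water index mismatch is minor within a micrometre of the coverslip.

With ordinary depletion power and alignment, the pair should appear as two distinct spots on the envelope, about nine pixels apart, each roughly 80 to 120 nm wide depending on power and cluster size, with a clear dip between them. Both bands should show the same positions, and switching off the doughnut should merge the spots.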